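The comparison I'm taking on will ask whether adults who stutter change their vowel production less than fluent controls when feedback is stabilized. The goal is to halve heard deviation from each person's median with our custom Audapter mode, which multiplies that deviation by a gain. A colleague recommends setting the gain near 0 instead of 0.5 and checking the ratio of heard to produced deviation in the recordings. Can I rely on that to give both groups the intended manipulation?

If I simply trust the setting, I won't know anyone's dose. This mode leaves roughly half the mid-vowel deviation at gain 0, with differences between speakers and sometimes no reduction. Unequal delivery could then pass for a group difference in responsiveness.

That makes a gain near 0 a sensible starting guess, though whether it halves deviation in our two groups is something the recordings must settle. The ratio is a practical check on the audio, and it won't tell me what anyone perceives.

I'll pilot gains 0 and 1 in both groups, saving microphone and headphone signals. For F1 and F2 over 40–60% of each vowel, I'll compute c = 1200 × log2(F / baseline median), then D = sqrt(c1² + c2²), then each person's R = mean heard D / mean produced D. If R averages about 0.5, I'll stay near 0, and if it is clearly lower, I'll raise the gain.

I'll preregister exclusion for R of 1 or more under attenuation, confirm R at the final setting, and compare the groups' ratios before comparing their responses.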